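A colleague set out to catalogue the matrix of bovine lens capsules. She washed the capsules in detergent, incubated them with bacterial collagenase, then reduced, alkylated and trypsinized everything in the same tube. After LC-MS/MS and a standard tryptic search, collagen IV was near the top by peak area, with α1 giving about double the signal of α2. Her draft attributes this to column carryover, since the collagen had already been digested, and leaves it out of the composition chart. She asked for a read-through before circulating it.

Collagen IV belongs in the chart unless a blank injection actually shows carryover. Collagenase cuts the triple helix into fragments that a tryptic search misses, but it spares the NC1 domains, and these stayed in her tube. They probably supply intense tryptic peptides, although that explanation is untested. A protein can have poor sequence coverage and still have a large peak area.

She should restore the chains, exclude cellular contaminants, and calculate each share as 100 × protein area / total matrix protein area. The chart should show individual chains and family totals. Leaving out collagen IV has inflated every other share.

Her α1:α2 ratio agrees with the expected 2:1, which is a useful rough check. She should also map the peptides to see whether they cluster in NC1, and confirm by centrifugation and microscopy that the capsules dissolved completely.

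In retinal vessel membranes, collagen IV can be expected to supply roughly an eighth to a fifth of matrix signal. That guide rests on limited evidence, and lens capsules may differ. She should label her values as signal shares, because true collagen content may still be underestimated.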